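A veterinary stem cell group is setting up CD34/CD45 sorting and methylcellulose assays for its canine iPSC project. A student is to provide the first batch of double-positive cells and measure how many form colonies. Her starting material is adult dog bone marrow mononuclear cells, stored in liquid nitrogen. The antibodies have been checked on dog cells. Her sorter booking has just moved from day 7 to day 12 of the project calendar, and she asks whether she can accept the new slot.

Question 1. When would this delay endanger a harvest of canine progenitors?

Answer. It would matter if they were developing from iPSCs in attached embryoid bodies. There, CD34+CD45+ cells emerge around days 6–7 and can disappear by day 9, while floating cells continue to increase. The evidence comes from one protocol, so one would plan for day 7 and confirm by daily staining.

Question 2. Does the student face that risk?

Answer. She does not, because her progenitors are already present in frozen marrow. They are not differentiating during storage, and five more days in liquid nitrogen will make no practical difference. She can accept the slot without staggered cultures or a time course.

Question 3. How should she proceed?

Answer. She should thaw the cells on the day of sorting, wash and stain them, and collect live, single CD34+CD45+ cells. She should plate a known number in methylcellulose and count colonies after about 14 days. The percentage forming colonies is the colony count divided by the cells plated, multiplied by 100.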